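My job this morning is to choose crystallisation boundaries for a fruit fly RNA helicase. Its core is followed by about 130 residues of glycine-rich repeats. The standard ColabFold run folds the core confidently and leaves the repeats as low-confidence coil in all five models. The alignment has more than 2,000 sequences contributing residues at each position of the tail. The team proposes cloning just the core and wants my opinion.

I would hesitate to cut if MMseqs2 had left the repeats nearly unaligned, because missing information can produce coil, and Jackhmmer might then reveal a candidate fold. Here, however, the tail already has over 2,000 sequences at every position. The search has covered it, and another is unlikely to help.

I will treat the tail as probably disordered and support cloning the core. I will suggest two or three endpoints just beyond the last confidently predicted helix or strand, then have the constructs checked for solubility before crystallisation trials.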